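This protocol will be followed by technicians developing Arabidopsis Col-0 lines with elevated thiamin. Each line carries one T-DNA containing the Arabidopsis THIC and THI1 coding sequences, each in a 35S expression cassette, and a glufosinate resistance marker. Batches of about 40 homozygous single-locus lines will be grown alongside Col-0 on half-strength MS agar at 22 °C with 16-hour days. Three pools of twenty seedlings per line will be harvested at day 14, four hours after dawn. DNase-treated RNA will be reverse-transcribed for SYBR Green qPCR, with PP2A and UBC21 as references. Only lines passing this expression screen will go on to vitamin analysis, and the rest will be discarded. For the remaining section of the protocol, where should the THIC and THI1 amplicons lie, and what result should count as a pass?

The obvious design puts both amplicons inside the coding sequences and passes lines that exceed Col-0 by some margin, say twofold. Because our transgenes are Arabidopsis sequences, those primers would measure native and introduced transcripts together. That works if the native contribution stays constant, so we need to ask whether it will.

Both genes vary over the day, but a fixed harvest time handles that, and pooling with two reference genes handles ordinary sample variation. Feedback is harder to dismiss. Native THIC has a thiamin diphosphate riboswitch in its 3′ untranslated region, and rising cofactor levels favor an unstable form of the transcript. Our coding sequence cassette lacks that switch. In a successful line, native THIC could therefore fall while the transgene supplies message, leaving the total unimpressive. Native THI1 is also abundant in green seedlings, so a useful addition could look small as a fold change. We do not know how large either effect will be, but rejected lines are discarded, so we risk losing plants we want.

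Could we use the native untranslated regions instead? That would report only the resident genes. We need sequence unique to each introduced transcript, which the junction with its cassette provides. Col-0 then becomes a negative control, and a fold change over it has no meaning. Nor have we any calibration linking transcript level to thiamin that would justify a high cutoff. A permissive screen may admit weak or partly silenced lines, but the vitamin assay will remove those.

For each gene, we should place one primer near the end of the coding sequence and the other in the transcribed part of the cassette terminator, upstream of the polyadenylation site. A line passes when both transgenes give the correct product in all three pools, within the assay's quantifiable range, with Col-0 negative. Because these primers also amplify T-DNA, we require controls without reverse transcriptase to be negative or at least five cycles later. We can be confident this is the safer screen, with normalized expression recorded but no further cutoff applied.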